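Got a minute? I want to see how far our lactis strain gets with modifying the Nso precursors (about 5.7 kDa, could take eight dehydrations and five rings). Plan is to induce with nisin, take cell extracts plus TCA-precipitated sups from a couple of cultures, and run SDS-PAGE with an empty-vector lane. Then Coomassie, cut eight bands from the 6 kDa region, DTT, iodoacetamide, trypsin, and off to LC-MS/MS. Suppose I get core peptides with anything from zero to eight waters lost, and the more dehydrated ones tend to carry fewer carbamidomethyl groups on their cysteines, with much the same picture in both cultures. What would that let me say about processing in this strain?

Each dehydration removes 18 Da. Ring closure adds no further mass change, but it consumes a cysteine thiol and so prevents the 57 Da carbamidomethyl addition. Fewer labels on more dehydrated cores is therefore the expected signature of thioether formation.

Band excision could bias the survey if modified precursors migrated elsewhere. However, eight dehydrations remove only 144 Da, about 2.5% of the mass, and although rings may shift mobility somewhat, recovery of everything from zero to eight shows that neither extreme was excluded. Any bias would affect proportions, which differing ionisation and trypsin cleavage already make unreliable.

Missing labels could also arise during workup. Incomplete alkylation should not preferentially affect dehydrated peptides, so it explains the trend poorly. Cysteines can add spontaneously to dehydro residues at mildly alkaline pH, particularly to dehydroalanine, so some rings may be non-enzymatic. That limits claims about particular rings but leaves the evidence for dehydration intact.

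The data would show that the strain dehydrates the Nso precursors, in some molecules all eight times, but yields a heterogeneous, partly processed mixture, with ring formation likely in the more dehydrated species. They would not establish the fraction fully modified or the presence of five correctly connected, enzyme-made rings. Those last points would need fragment mapping and comparison with a cyclase-deficient strain.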